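A method that sorts things along one scale cannot distinguish those that land together, and we tend to see only the one we were looking for.

Microbiologists seek unfinished ribosomes by how fast they sediment. Yet bacteria kept for hours in the cold with vancomycin, a cell-wall drug, can yield a particle that sediments just as a precursor does. It may come from lysis, but it invites a diagnosis of blocked assembly.

Auditory physiologists sort brain responses by frequency. The response to a sound pulsing at 40 Hz can appear stronger when the phase between the ears alternates. A possible reason is that the alternation evokes its own response, with an overtone at precisely the pulse rate.

**Exercise**

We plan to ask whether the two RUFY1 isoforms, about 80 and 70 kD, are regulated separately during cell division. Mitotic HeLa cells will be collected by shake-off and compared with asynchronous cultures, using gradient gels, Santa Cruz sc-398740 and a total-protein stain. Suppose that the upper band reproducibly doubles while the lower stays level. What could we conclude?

**Solution**

The lower band would be called short RUFY1 solely for its place on a scale. Gel mobility corresponds to sedimentation rate or frequency, and the short isoform to the precursor or pulse response that everyone expects there. If another protein supplies the band, its steadiness would create a false story of separate regulation, while summing would dilute the real increase.

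The comparisons only raise that possibility, and knockdown decides it. In HeLa, depleting RUFY1 reduces this antibody's 80 kD band and spares its 70 kD band, which is therefore non-specific. Quantify the upper band alone, divide by total protein and compare with the asynchronous mean on the same blot. We could conclude that long-isoform RUFY1 doubles. Any claim about the short isoform or the total would need an antibody for which both bands disappear on knockdown.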